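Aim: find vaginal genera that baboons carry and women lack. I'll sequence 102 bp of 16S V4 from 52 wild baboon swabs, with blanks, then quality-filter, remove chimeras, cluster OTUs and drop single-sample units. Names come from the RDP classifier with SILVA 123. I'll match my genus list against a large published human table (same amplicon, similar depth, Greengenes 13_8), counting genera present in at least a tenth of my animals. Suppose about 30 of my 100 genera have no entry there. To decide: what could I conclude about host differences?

I first need to ask what having no entry means when the two tables use different naming systems. The same amplicon and similar depth make detection comparable, but I would be matching labels, and SILVA 123 and Greengenes 13_8 often label the same sequence differently.

SILVA splits familiar genera into names such as Prevotella_7 and Corynebacterium_1, and has many placeholder genera such as Ruminococcaceae UCG-005. Greengenes lacks those labels and leaves many corresponding reads at family level. Even Escherichia-Shigella would fail a direct match. Such organisms could be common in women and still appear absent, and with only 102 bp, genus assignments are especially sensitive to the reference.

Could that account for 30 of 100 genera? I think it easily could, because these splits and placeholders are concentrated among the anaerobes I expect in baboon swabs. My prevalence threshold doesn't help, since a naming mismatch recurs in every animal carrying the organism. Real host differences are likely, but this count cannot separate them from mismatches.

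So I could conclude only that 30 SILVA labels are missing from a Greengenes table, and I would expect many, possibly most, of those apparent absences to disappear with consistent classification. I would obtain the human reads and process both sets together with one pipeline and database, then check each candidate's sequences directly against the human data. If only the table is available, I would reclassify my reads with Greengenes 13_8 using that study's settings. I would describe the surviving genera as found in these baboons and undetected in that human cohort.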